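Dear student,

A couple of six-hour spells without serum can leave mouse B cells making fewer IgE-positive cells, although every intended stimulus for that antibody class is still present. What they miss is the serum's glucocorticoid hormones, and replacing those restores the response.

Or consider oomycetes, filamentous microbes grown as mats on still broth. They can gain weight, with sugar to spare, after nearly exhausting their amino acids. An apparent metabolic difference between species may then reflect how each responds to hunger. Both experimenters provide the conspicuous input and overlook another. Now to your plan.

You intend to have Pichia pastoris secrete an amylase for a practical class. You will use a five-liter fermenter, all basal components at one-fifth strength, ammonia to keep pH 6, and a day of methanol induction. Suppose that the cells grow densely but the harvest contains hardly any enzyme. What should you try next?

Methanol is your conspicuous input, and dense growth proves as little as a heavy mat. Just as removing serum removes hormones, diluting phosphoric acid removes the ammonium that enters when it is neutralized. You start with a fifth of the normal reserve, and the pH controller may not keep it up.

Unlike the B cells, your yeast may deliver and then lose the product. Proteolysis in this medium can be sudden and total, with nitrogen starvation a plausible but unproven trigger. You could discard a perfectly good strain.

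Keep the strain, and add 5 to 6 g/L ammonium chloride before setting the pH. Indeed, do so on your first attempt, since no later addition restores digested enzyme. A daily sample can miss everything, so save supernatant every few hours, run reducing gels, and harvest when intact amylase peaks.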